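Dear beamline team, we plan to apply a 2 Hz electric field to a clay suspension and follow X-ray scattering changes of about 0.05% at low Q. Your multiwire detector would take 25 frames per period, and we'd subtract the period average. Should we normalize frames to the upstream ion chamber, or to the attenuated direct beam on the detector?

Your signal is small, and the recording repeats in time with it. Errors that keep such time neither average away nor disappear with the mean. A detector oscillation could thus be credited to the clay, and dividing by an affected spot would impose it everywhere.

One neutron multiwire detector has a frame-locked modulation of about 7 × 10⁻⁴, probably from its readout, with row-dependent phase. This mimics changing transmission and spreads from bright spots along the wires to low Q. For our X-ray detector, that is only a suspicion.

Use the ion chamber, and block the direct beam fully. Then run the suspending liquid with identical field cycle, trigger, frames, geometry and beamstop, to comparable statistics. Regular phase steps between rows would implicate the detector. Unless this blank's modulation is negligible, subtract its time-dependent part from the clay's.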